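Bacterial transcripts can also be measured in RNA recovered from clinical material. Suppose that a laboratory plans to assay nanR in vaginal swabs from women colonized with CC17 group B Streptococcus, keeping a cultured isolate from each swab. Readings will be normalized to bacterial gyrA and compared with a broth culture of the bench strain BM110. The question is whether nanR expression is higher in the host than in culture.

This design changes the strain and the environment together. In Todd-Hewitt broth, BM110 already has less nanR mRNA than most of CC17. It lacks SagCOH1II, the restriction-modification system that makes about 90% of the lineage hard to transform and raises their nanR through methylation. A higher reading in a swab could therefore be credited to the host when it comes from the strain. The size of the carriage effect in human swabs is unsettled, so a correction factor borrowed from broth will not do.

Type each cultured isolate for SagCOH1II by PCR, running COH1 as the positive control. Check methylation by exposing genomic DNA to Cfr13I for 1 h at 37°C, which fragments BM110 DNA but leaves DNA methylated by the system whole.

Next, grow the isolates in broth to a common OD600 and measure nanR against gyrA. Compare each swab with its own isolate, and examine carriers and noncarriers separately. Where a single culture must stand for CC17 across plates, use COH1.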